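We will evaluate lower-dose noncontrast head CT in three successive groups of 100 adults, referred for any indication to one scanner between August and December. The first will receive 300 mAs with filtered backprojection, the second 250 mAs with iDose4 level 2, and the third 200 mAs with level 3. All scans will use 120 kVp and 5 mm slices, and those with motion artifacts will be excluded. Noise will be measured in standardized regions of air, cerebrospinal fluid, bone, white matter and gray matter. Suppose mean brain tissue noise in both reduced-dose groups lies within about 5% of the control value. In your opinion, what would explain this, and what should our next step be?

The likely explanation is that iDose4 removed about as much noise as the lower exposure added, preserving brain noise at dose reductions of about 17% and 33%. Your next step should be a blinded radiologist assessment of gray-white differentiation, posterior fossa artifacts, image texture and diagnostic acceptability, with a view to adopting 200 mAs at level 3.

Quantum noise varies inversely with the square root of mAs. With filtered backprojection alone, it would rise by roughly 10% at 250 mAs and 22% at 200 mAs. Low to moderate levels of iterative reconstruction can reasonably offset increases of that size.

Because the groups are successive, I considered whether smaller heads in the later groups could account for the result. As a rough estimate, each centimetre of diameter changes noise by 10%, so the 200 mAs group would need heads averaging about 2 cm smaller. Adult head diameter has a standard deviation of roughly a centimetre or less, and means of 100 patients will typically differ by only a millimetre or two. Neither chance nor a plausible shift in referrals between August and December would approach the difference required, so the result can be credited to the protocol.

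Reader assessment comes next because iterative reconstruction also changes noise texture, and the clinical decision rests on whether subtle, low-contrast findings such as early infarcts remain as visible.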